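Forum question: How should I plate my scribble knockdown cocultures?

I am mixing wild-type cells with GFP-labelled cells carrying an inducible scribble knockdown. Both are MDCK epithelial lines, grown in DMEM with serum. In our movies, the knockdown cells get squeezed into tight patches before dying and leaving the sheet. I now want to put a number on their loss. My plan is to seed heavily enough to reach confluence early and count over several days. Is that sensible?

Best answer: Yes, go ahead with dense plating.

Heavy seeding can backfire in a similar assay, in which mouse embryonic stem cells with faulty mitochondria differentiate beside wild-type cells. Those losers die when extracellular L-proline represses the stress response that sustains them. Crowding protects them, probably by exhausting proline, so they are best tested near 20,000 cells/cm². Results differ between labs, and anyone using that system should check several densities.

Your cells, however, are MDCK cells being squeezed by their neighbours. That is mechanical competition, which crowding promotes, so the usual design applies.

1. Induce the knockdown on your established schedule, and confirm that scribble is depleted.
2. Plate the mixture at the ratio used in your movies, with enough cells to form a confluent sheet early. Record how many of each type you seed.
3. Plate each line alone at the same total density, with the same inducer. This separates the cost of the knockdown from the effect of wild-type neighbours.
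4. Include an uninduced mixture to reveal any disadvantage of the labelled clone itself.
5. Feed all wells with equal volumes on one schedule.
6. Count live cells of each type at several times spanning the deaths in your movies. Use absolute numbers, since a falling GFP percentage could simply reflect slower growth.
7. Divide each final count by the number seeded to obtain fold expansion. Then calculate elimination = 1 − (knockdown expansion in coculture / knockdown expansion alone).
8. Confirm death with a marker such as cleaved caspase-3, and repeat with independent platings.

A score near zero means that wild-type neighbours make little difference, while a score approaching one means that few knockdown cells remain relative to their control. A clearly positive score with extra death in the induced mixtures can be read as competition in the ordinary way.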